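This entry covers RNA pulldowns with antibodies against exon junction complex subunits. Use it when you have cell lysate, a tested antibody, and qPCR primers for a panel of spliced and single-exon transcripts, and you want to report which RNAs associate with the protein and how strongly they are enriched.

1. Process input, specific IP, and matched IgG IP from one lysate, because background must be measured for each amplicon.
2. Divide each amplicon's specific percent input by its IgG percent input. Dividing by an intronless mRNA can understate enrichment, since eIF4A3 and Casc3 also bind that class.
3. List intronless transcripts as weakly bound comparisons, so that readers do not mistake them for zero.
4. Call one negative only if its recovery is near IgG and unchanged by depleting the protein. Experience differs between labs, and some references will pass.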